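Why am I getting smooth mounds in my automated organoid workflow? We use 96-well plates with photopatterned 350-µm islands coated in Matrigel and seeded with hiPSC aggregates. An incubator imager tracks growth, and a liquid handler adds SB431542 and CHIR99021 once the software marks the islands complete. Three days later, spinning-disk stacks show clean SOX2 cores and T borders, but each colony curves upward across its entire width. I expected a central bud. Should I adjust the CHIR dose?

Change the trigger so that dosing begins when most islands are at least about half covered and still have exposed matrix. Your software waits for confluence, and colonies induced at that point rarely bud, whether a robot or a person adds the medium.

Have it divide cell-covered area by island area for each island. Whole-well confluence is misleading because it includes the nonadhesive background. Scan on the day after seeding, in the afternoon, and lower the seeding density if the islands are already full. Use 10 µM SB431542 and 3 µM CHIR99021 for three days with daily exchanges.

Your clean staining is consistent with this diagnosis. Confinement usually sorts out center and edge fates even in crowded colonies. Budding seems also to require a balance of outward migration and central tension, although it is unproven that crowding acts by upsetting this. Score buds above a flat base in side views, independently of markers.

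No precise threshold is established. Assign wells to triggers near 50%, 70% and 90%, keep your current trigger as a control, and choose by day-three bud frequency and height.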